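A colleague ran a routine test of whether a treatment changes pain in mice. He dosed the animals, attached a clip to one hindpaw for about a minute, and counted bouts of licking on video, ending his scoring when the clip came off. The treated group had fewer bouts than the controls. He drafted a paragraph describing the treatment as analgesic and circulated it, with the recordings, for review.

Low licking counts arise when pain eases, but also when it intensifies and paw shaking takes over. This draft cannot distinguish the two. He should time shaking as a main outcome alongside licking, then continue scoring for a fixed period after removal, around five minutes. More shaking, with licking that continues after controls settle, indicates a heightened response. Analgesia requires reduced responding, no replacement behavior, and normal movement. Because competition between these behaviors remains an inference, he should also plot them against each other for every mouse.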